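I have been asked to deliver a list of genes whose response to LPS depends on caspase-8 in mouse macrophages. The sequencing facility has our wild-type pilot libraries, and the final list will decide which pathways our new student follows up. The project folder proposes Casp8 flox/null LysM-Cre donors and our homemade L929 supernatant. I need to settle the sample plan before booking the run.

Each library reflects whichever cells survive differentiation. With flox/null marrow in L929 medium, those may be undeleted escapers, because a single excision could remove caspase-8 while progenitors still need it. My gene list could be misleadingly empty.

I will request flox/flox LysM-Cre donors and Cre-negative littermates, and grow their marrow in 100 ng/mL recombinant M-CSF. I will omit necroptosis blockade, which could hide the response. The timing explanation is unproven and labs report mixed outcomes, so sequencing waits until I have checked yield and confirmed deletion by PCR and immunoblot.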